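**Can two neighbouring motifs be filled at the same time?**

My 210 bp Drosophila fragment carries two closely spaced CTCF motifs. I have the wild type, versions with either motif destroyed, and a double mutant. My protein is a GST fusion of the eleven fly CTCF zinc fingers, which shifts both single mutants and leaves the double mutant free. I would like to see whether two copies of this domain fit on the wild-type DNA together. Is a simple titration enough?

**Best answer**

It is, and your current protein suits the purpose. Full-length CTCF is needed when you are deciding whether an untested site binds at all, because the fly fingers sometimes fail on authentic sites. Each of your single mutants retains just one motif, and both shift, so you already know that the fingers bind each site. The smaller fusion is also useful for resolving singly and doubly occupied DNA.

1. Label all four fragments and use them at the same low concentration.

2. Work out your protein amounts from the fusion's own mass. Dividing nanograms by kDa gives picomoles. Make a twofold series extending below and above the amount that already works.

3. Assemble the reactions in PBS (pH 7.4) supplemented with 1 mM zinc chloride, 5 mM magnesium chloride, 1 mM DTT, 10% glycerol, 0.1% NP-40 and 200 ng/µl poly(dI-dC). Leave them on the bench for 15 minutes.

4. Include lanes without protein, with GST only and with an unrelated probe. Your single mutants supply the known-site controls, and the double mutant reports nonspecific binding at high doses.

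5. Load a native 3.5% polyacrylamide gel made in TAE. Run it at 4°C and 12 V/cm for three hours, keeping wild type and mutants side by side.

6. Look for a first complex that migrates with the single-mutant complexes, followed by a slower one as protein rises.

If the slower band appears only when both motifs are intact, read it as double occupancy. If the single mutants produce it too, suspect nonspecific binding or association between the GST fusions, and examine the lower doses. Describe your result as the behaviour of the domain on purified DNA, since a gel cannot tell you whether both positions are filled in a nucleus.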